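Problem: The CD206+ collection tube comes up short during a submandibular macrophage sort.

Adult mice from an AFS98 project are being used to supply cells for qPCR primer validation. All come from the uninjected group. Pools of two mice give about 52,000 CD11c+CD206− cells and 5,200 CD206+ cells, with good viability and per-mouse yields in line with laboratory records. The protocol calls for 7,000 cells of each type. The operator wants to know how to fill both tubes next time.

Likely cause: The pool is too small for the rarer population.

A shortfall after CSF1R antibody treatment needs extra investigation, because brief blockade can remove the subsets unequally. Laboratories report mixed outcomes for CD206+ cells, so yields from dosed mice must be checked on the actual regimen. These animals were uninjected, however, and their yields match the records. CD206+ macrophages are normally a minority in the adult gland, and ordinary scaling will solve the problem.

Take the following steps.

1. Convert the pooled counts into yields per mouse. Dividing by two gives 26,000 CD11c+ cells and 2,600 CD206+ cells. Use these sorted yields, since estimates from sections include cells that digestion may not release.

2. Choose a margin for routine variation. A safety factor of 1.4 raises the target from 7,000 to 9,800 cells per tube.

3. Divide that target by each yield and round up. The CD11c+ tube needs one mouse. The CD206+ tube needs 9,800 ÷ 2,600, or about 3.8, which becomes four mice.

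4. Take the larger answer, because the same glands supply both tubes. Four mice should provide about 104,000 CD11c+ cells and 10,400 CD206+ cells.

5. Select further uninjected animals of the same age and sex. If you need several independent preparations, allow four mice for each.

6. Scale the digestion volume and staining reagents to the extra tissue. Keep the incubation time and gates the same, and hold the finished suspension on ice.

7. Record the collected counts and check purity on a small aliquot. If the yield per mouse drops with the larger pool, look for incomplete digestion, blocked filters or a high sorter abort rate.

No depletion allowance or antibody pilot is needed for this preparation. Proceed to RNA extraction once both tubes contain the required number.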